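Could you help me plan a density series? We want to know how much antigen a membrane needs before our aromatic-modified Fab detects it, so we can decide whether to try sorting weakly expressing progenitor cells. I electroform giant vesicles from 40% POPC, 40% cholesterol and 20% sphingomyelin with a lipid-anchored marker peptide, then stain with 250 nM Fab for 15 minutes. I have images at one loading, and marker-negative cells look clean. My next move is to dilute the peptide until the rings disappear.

The rings may never disappear. A Fab like yours can attach directly to uncoated bilayers, creating a floor that looks like excellent sensitivity. Your cholesterol encourages this, probably by leaving hydrophobic patches beneath its small headgroup. Negative cells can still look clean, most likely because their carbohydrate coat blocks access. Establish a true zero first.

Begin by preparing peptide-free vesicles with x mol% DSPE-PEG2000 to imitate that coat, varying x from 0 to 5. Use 0.4(100−x) mol% each of POPC and cholesterol and 0.2(100−x) mol% sphingomyelin, taking any lipid dye out of the POPC share.

Stain as usual with modified and unmodified Fab in parallel. If you have several conjugates, use the stickiest. For 20 or more vesicles per condition, calculate membrane intensity at the equator divided by background, where 1 means nothing detectable is bound. Adopt the smallest x that lowers the conjugate to the unmodified baseline. Expect roughly 3, and recalibrate for any new lipid mixture. Your detection limit depends chiefly on this choice.

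Next, hold x fixed and mix the anchored peptide into the lipids in organic solvent before electroformation. Start at one peptide per 250 lipids. Compare both Fabs on intact peptide, no peptide, and a version with alanines at the key contact residues. Proceed when only intact peptide gives rings, in agreement with marker-positive and marker-negative cells.

Also run coated POPC vesicles carrying the epitope, allowing about 5 mol% PEG-lipid. Unmodified Fab may stain this positive control but not your cholesterol-rich vesicles, where an epitope near the surface is probably less accessible. That need not mean the peptide failed to incorporate.

Finally, dilute the peptide and find the lowest loading distinguishable from the coated blank. Treat that threshold as provisional. The coating has been tested with very few proteins and may not reproduce affinity on cells, so verify it on cells with known low expression.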